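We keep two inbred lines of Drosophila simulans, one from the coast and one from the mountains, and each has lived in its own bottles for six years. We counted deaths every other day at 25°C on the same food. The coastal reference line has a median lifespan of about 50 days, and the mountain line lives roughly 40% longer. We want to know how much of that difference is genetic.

Start with what a stock passes on: its genes and the infections in its bottles. Write the observed median as L(1−f), where L is healthy lifespan and f is the fraction lost to infection. Then:

Observed ratio = healthy ratio × (1−f_mountain)/(1−f_coast).

With equal healthy lifespans and only the reference infected, the apparent gain is f/(1−f). In D. melanogaster, Nora virus is common, spreads unnoticed through feces, and can create gains of roughly 30–60%, even between isogenic lines. That size rests on thin evidence and may differ in simulans, but a reference median of 45–60 days cannot establish health. Shared infection need not cancel, since f may depend on genotype.

To obtain the healthy ratio, remove both losses:

1. Test both lines for Nora by RT-qPCR, using flies at least three weeks old, a positive control, and a host reference gene.
2. If either is positive, give embryos of both three minutes in 3% bleach and two one-minute distilled water rinses.
3. Let bacteria return from fresh food, never from untested feces.
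4. Allow two generations, retest, and remeasure. Handle clean lines separately and test each aged cohort for reinfection.

Only a gap that remains is worth analyzing genetically.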